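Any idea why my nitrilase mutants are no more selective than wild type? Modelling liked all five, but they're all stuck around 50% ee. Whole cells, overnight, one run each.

My first suspicion is that the overnight whole-cell assay is hiding differences, although the modelling may simply have missed. In the order I'd check:

1. The reactions ran too far. If this is a kinetic resolution, product ee falls beyond half conversion, and even an excellent enzyme gives only 50% at two-thirds conversion. Sample earlier and compare E values. This doesn't apply to prochiral or rapidly racemising substrates.
2. The mutations don't affect selectivity. Five misses is unremarkable, because the relevant energies are smaller than most modelling errors.
3. Racemisation is setting the ee. The product may racemise overnight or, in a dynamic resolution, the nitrile may racemise too slowly. Shorten the run for the former, and use fewer cells at around pH 8 for the latter.
4. The cells are interfering through slow uptake or competing enzymes. Lysate removes the uptake barrier, and purified enzyme removes both.

Run wild type and all five in triplicate with about a tenth of the cells, measuring conversion and ee at 15 minutes, 1 hour, 4 hours and overnight. Include empty-vector cells with substrate and, separately, with enantioenriched product to reveal background reaction and racemisation. Sequence the plasmids if you haven't.

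If they still match at 10 to 30% conversion with clean controls, including in lysate, move to saturation mutagenesis at three or four substrate-contacting positions.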